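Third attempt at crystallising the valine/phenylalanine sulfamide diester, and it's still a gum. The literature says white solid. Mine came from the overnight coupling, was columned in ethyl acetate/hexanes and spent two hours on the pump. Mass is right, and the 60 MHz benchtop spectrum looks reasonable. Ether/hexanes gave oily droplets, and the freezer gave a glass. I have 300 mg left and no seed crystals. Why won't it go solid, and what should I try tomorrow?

My best bet is trapped solvent, since two hours on the pump rarely gets ethyl acetate out of a gum. Look for its singlet near 2.05 ppm and quartet near 4.1 in CDCl3. Dissolve the gum in a little dichloromethane, add heptane and evaporate, three times over, then pump it as a thin film overnight at 35 to 40 °C.

Next likeliest is an impurity that 60 MHz hides, such as a symmetrical sulfamide or an epimer, either of which can co-elute. Before drying, set aside 10 mg for LC-MS and 400 MHz proton and carbon spectra. Symmetrical products have different masses, whereas an epimer gives doubled signals with the same mass. Suspect the epimer particularly if your coupling meant heating a sulfamoyl oxazolidinone with excess base, which may scramble the α-centres. Above about 5% of either, run another column with a shallower gradient and keep the cleanest fractions. If an epimer won't separate, remake the compound by coupling the sulfamoyl chloride cold. Check the literature melting point too, because anything below about 60 °C may be stubborn even when pure.

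If it is clean and dry, it just needs to nucleate. The droplets suggest the hexanes went in too quickly, and the freezer made it too viscous to crystallise. Cover 20 mg with pentane, scratch hard with a glass rod and stir for a few hours at room temperature. Alongside that, try the literature solvent on another 20 mg, and dissolve a third portion in minimal ether in an open vial inside a closed jar of pentane. Give these several days.

Save any solid as seed. Dissolve the bulk in minimal warm ethyl acetate, add heptane until barely cloudy, and clear it with a drop of ethyl acetate. Seed at room temperature and refrigerate only once crystals are growing. If it oils, rewarm and add slightly more ethyl acetate. Keep the mother liquors, so these trials cost you almost nothing.

Should all that fail, try slow evaporation from aqueous ethanol. A pure gum is also fine for further chemistry, and you can report it as such with the literature melting point noted.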